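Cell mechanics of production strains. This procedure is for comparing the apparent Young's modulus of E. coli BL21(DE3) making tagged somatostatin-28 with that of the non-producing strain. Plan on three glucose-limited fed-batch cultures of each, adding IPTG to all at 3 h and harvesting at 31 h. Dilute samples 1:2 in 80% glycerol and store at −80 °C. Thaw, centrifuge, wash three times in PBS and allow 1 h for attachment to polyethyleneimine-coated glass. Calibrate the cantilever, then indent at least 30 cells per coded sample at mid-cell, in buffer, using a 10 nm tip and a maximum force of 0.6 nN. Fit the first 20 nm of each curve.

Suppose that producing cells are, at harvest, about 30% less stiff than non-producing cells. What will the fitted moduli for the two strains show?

If I follow a cell out of the reactor, it leaves 28 hours of induction and slow growth and lands in about 40% glycerol. It loses water within seconds, reswells as glycerol enters, and then freezes, which stops its metabolism. After thawing, the first PBS wash draws water in, and mechanosensitive channels probably release some potassium and other solutes. It then sits on polyethyleneimine for an hour without food.

My first worry is that this resets its turgor or damages its envelope. To erase the difference, either the softness would have to come almost entirely from a temporary solute deficit, or handling would have to wreck most cells of both strains. Glycerol generally protects E. coli well through a single freeze, and the channels limit rupture during washing. Turgor probably does shift, and it contributes to the reading, but a sharp tip pressing only 20 nm is also sensitive to the outer membrane and wall. After such long production, I expect much of the softness to lie in those structures. Weakened producers might suffer more, which would widen the gap, or narrow it if the weakest lyse and wash away.

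I also wonder whether the producer could recover while waiting. It would have to rebuild its envelope or dilute its accumulated product through growth, and it can do little of either while frozen or starving in PBS. Polyethyleneimine can disturb the outer membrane, but on coated glass it mainly touches the cell's underside, while the tip probes the top. The cell therefore arrives physiologically changed but still carrying the envelope it built in the reactor.

I expect the fitted moduli to be clearly lower for the producing strain, by roughly 30%, although handling could move that figure somewhat. The absolute values will describe thawed cells in PBS and may differ from those at harvest, but the comparison should hold.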